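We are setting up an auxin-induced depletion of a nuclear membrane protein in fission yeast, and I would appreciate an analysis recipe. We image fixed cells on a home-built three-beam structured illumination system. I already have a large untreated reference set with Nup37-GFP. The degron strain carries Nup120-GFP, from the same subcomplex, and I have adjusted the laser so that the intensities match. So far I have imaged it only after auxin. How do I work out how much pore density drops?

Split the Nup120-GFP degron culture into auxin and solvent halves, and fix and image both in every experiment. Your reference set cannot serve as the control. Counts differ reproducibly between tagged nucleoporins, and matching intensity or subcomplex does not make them interchangeable. They also vary between replicates, so your present comparison could invent a loss or conceal one.

Then proceed as follows.

1. Establish a wild-type Nup120-GFP baseline over independent cultures, with Nup37-GFP alongside. Marker effects have only modest evidence behind them and no known cause, so this is how you learn their size on your system.

2. Select cells at one cell cycle stage, since pores accumulate during interphase.

3. Log the brightest voxel, blank a spheroid around it, and continue until you reach 25% of the nucleus's maximum. Try a width of 320 nm and a depth of 625 nm. Verify that this suits your optics, then leave it unchanged.

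4. Wrap the spots in a convex hull, rejecting at most 10% if that increases the share on the surface. Density is count over hull area. Distrust this area if depletion makes nuclei lobed.

5. Divide each auxin density by the solvent mean from the same experiment. One minus the mean ratio is your fractional drop. Report it for every replicate, and use the same calculation for any confirming marker.

6. Run synthetic nuclei with known pore numbers and your blur and noise through the code, and divide real counts by the fraction found. Expect roughly 10–30% to be missed at 4–7 randomly placed pores per square micrometer, and more with crowding or clusters. Label corrected numbers as Nup120-GFP estimates, because the marker offset persists.

7. Measure total nuclear fluorescence in the unreconstructed data, subtract background, and divide by area. If auxin reduces spots but leaves this unchanged, investigate clustering before claiming pore loss.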